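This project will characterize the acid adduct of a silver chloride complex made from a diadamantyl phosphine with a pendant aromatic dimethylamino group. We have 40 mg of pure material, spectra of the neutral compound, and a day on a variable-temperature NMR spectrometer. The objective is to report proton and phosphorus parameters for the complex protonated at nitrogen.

**Acid.** We will use HCl, whose anion should retain silver in a soluble ammonium dichloroargentate. The customary triflic acid allows AgCl to drop out even from cold solutions, yielding phosphonium salt. We will also avoid HBF₄, on suspicion alone.

**Acquisition.** After baseline spectra of 10 mg in CD₂Cl₂ at −70 °C, the tube will go into dry ice and receive 0.25 µL of 4 M HCl in dioxane per µmol. Measurement will resume at −70 °C following cold transfer. An unresolved phosphorus resonance will be remeasured at −60 and −50 °C, our provisional ceiling against decomposition.

**Acceptance.** We will require both an N–H correlation in the ¹H–¹⁵N HSQC and a new ³¹P doublet under proton decoupling. Splitting alone is insufficient, since Ag–P and P–H couplings can both approach 500 Hz. A decoupled singlet accompanied by a P–H proton doublet will count as silver loss, whereas broadness will not.

**Reporting.** The dichloride assignment will be provisional, as its basis is computational and limited to one ligand. We will recool and reacquire to test whether warming caused damage.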